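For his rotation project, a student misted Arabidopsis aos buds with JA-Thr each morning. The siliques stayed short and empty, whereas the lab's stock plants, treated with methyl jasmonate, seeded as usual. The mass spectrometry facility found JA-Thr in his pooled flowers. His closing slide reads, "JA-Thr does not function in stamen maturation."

The slide should say "unresolved," because this procedure would probably dismiss JA-Ile too. That established hormone gives almost no rescue as a spray, possibly because it cannot reach anthers in closed buds. Neither success with volatile methyl jasmonate nor a signal from pooled flowers demonstrates effective conjugate delivery. The evidence is limited, so he should check by misting at least six plants with 500 µM JA-Ile daily for two weeks, with vehicle and separately housed methyl jasmonate controls. If JA-Ile fails, he needs a route by which it rescues before retesting JA-Thr identically.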